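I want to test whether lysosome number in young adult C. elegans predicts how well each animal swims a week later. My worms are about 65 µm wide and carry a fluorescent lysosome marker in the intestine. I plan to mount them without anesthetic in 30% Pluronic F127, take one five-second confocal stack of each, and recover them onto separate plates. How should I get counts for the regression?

The usual mount relies on gel alone, where adults travel roughly 120 µm per stack, so lysosomes get missed or counted twice. Even 40 µm spacers leave about 25 µm of movement.

Mix 30 µm polystyrene beads into the cold gel, press the coverslip onto them, and let it set. Flattening adults to about half their diameter leaves 1–2 µm, and they tolerate ten minutes well. Register the slices, then count.

Results vary between labs, so first track a landmark in several animals and compare their later swimming with unmounted controls.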